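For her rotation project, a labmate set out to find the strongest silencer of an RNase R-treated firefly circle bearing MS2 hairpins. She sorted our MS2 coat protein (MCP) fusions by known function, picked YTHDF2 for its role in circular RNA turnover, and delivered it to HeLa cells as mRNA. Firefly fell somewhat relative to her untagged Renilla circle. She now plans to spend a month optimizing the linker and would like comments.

She should change the effector before touching the linker. Sorting by function hides CNOT7 and DCP1A, which seem useless on an RNA without ends yet can leave only about a tenth of its output. Enzyme activity is an unreliable criterion, given that CNOT7 works even when catalytically dead and DCP2 need not work at all. She should test CNOT7 and DCP1A beside YTHDF2, divide each 48-hour firefly/Renilla ratio by the Flag-MCP ratio, and keep the lowest. Few circle designs have been examined, so her own comparison should settle the choice.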